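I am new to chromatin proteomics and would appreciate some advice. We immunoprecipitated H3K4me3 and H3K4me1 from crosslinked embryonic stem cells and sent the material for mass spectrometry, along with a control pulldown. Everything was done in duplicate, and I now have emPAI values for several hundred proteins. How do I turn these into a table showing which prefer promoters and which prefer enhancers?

Most people let the higher score decide, reading H3K4me3 as promoter and H3K4me1 as enhancer, but that misplaces some promoter repressors. Your scores describe all the fragments a protein sits on. Polycomb proteins blanket the surroundings of weak promoters, where both marks are sparse, so their scores nearly match and PRC2 tends to slip into the enhancer column.

Average the duplicates, require fivefold enrichment over the control, and record each provisional call with its H3K4me3/H3K4me1 ratio.

Then, above all, mark every PRC1 and PRC2 member as unreliable on identity alone. An enhancer call for Suz12, Ezh2, Jarid2 or Mtf2 may really mean binding around repressed promoters. Their agreement is no safeguard, because they share the same chromatin. Call other close results ambiguous.

Finally, correlate any available binned ChIP-seq signal with each mark, and examine entire bound regions with several kilobases of flank. Let the wrong calls set your near-tie cutoff, and give accuracy per class with and without Polycomb. This check matters because the supporting evidence is limited to one mouse line and protocol.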